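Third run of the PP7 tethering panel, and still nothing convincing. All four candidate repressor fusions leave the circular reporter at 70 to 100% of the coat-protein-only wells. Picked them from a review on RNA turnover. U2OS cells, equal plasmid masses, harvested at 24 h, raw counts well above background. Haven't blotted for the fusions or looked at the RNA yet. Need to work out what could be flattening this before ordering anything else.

My best bet is that I picked weak effectors, but without a positive control I can't separate that from a setup problem. A protein's role in turnover poorly predicts what it does when tethered. CNOT7 and DCP1A can strongly repress a circle despite its lack of ends, whereas DCP2 may do nothing and YTHDF2 tends to be modest. If CNOT7 or DCP1A is already among my four, I'll suspect the setup first:

- The fusions may be poorly expressed or in the wrong compartment. I'll blot for them and check whether the coat protein carries an NLS, removing it if they are nuclear.
- The reporter may be in excess or have a head start. I'll cut its plasmid tenfold, hold total DNA constant with empty vector, and read at 48 hours too.
- Tethering may be failing, so I'll sequence the hairpins and coat protein. Coat protein alone could also be repressing already, which wells without it would reveal.
- Linear transcripts from the plasmid may supply much of the signal. I'll check by northern blot with and without RNase R.

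The quickest discriminator is to run the panel against a capped, polyadenylated PP7 reporter, if I can borrow one, and blot the same lysates. Repression of only the linear reporter points to effector choice, while failure on both points to expression, dose or tethering.

If the setup passes, I'll order CNOT7 and DCP1A fusions and test them against a hairpin-free reporter too, since they need confirming with my tether and cells. Dead CNOT7 still represses, so it can't be my negative control. My fallback is an effector that causes internal cleavage, such as the SMG6 PIN domain, with a catalytically dead control.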